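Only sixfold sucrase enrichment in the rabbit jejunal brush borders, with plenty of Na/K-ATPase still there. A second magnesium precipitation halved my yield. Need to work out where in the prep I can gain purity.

My best bet is the first magnesium step and the spins around it, since leftover Na/K-ATPase means basolateral membrane is escaping precipitation or being carried over. I'll work through these in order:

1. The homogenate may be too concentrated or salty for selective precipitation. I'll rinse off mucus, scrape lightly and homogenise thoroughly in 20 to 30 volumes of cold 50 mM mannitol, 2 mM Tris, pH 7.1.

2. Aggregates may be carrying over. I'll allow 20 minutes on ice with 10 mM MgCl2, spin at 3,000 g for 15 minutes and leave the loose layer above the pellet behind.

3. The final pellet may be trapping contaminants. After 30 minutes at 27,000 g, I'll resuspend through a fine needle, clear at low speed and pellet again.

To find the weak step, I'll assay sucrase, Na/K-ATPase and protein in every fraction of one prep and calculate total recoveries. Heavy sucrase loss in the first pellet would point to poor homogenisation, while ATPase staying in the supernatant would point to poor precipitation. I'm aiming for at least 12-fold sucrase enrichment, with ATPase around onefold or less.

Failing that, I'll try 10 mM calcium on half a batch, which often gives cleaner but leakier vesicles. And before abandoning the second precipitation, I should check whether it halved sucrase or only protein, because losing protein alone is the purification I wanted.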